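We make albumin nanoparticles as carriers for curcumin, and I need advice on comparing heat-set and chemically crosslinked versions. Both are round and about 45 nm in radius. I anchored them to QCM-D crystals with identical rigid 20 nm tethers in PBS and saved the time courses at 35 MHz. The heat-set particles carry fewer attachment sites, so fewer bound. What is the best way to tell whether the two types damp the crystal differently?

Sparser binding alone will inflate ΔD/|Δf| for your heat-set sample. Tethered spheres interact through the surrounding fluid, making that quotient vary as roughly |Δf|^−0.15 even at the lowest usable signals. Unlike directly adsorbed spheres, they offer no meaningful zero-coverage intercept.

Subtract the baselines recorded just before binding, drop the noisy start, and bin the remainder. Regress ln ΔD on ln |Δf|. If both gradients are about 0.85, refit with that value fixed and compare a = exp(intercept), where higher means stronger damping at equal frequency shift. Should the gradients disagree, compare ΔD at matching |Δf|.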